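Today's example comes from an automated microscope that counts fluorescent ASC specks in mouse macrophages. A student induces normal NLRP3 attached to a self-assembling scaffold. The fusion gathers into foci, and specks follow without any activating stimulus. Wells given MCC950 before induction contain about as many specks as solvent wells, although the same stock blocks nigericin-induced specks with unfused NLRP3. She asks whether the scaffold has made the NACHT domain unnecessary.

A speck forms when active NLRP3 nucleates ASC. MCC950 prevents this by keeping NACHT shut, but scaffold crowding seems to pry it loose, even with a normal sequence and the drug already waiting. So persistent specks don't establish bypass. Have her titrate mechanistically different inhibitors, such as CY-09 and oridonin, dividing each speck frequency by its solvent value. She should use doses that leave trimerized pyrin domain specks alone, and also mutate Walker A to prevent ATP binding. If both approaches suppress specks, NACHT remains necessary. Those checks matter because few fusions have been examined, and the loosening is only inferred.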